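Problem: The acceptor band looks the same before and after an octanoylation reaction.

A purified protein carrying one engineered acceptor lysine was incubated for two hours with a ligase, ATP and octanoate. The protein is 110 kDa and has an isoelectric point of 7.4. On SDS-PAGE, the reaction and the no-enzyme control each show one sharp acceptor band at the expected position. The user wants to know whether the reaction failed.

This gel cannot tell you, because an unchanged band is expected whether or not the reaction worked.

A single octanoyl group can produce a visible shift on a small acidic protein that binds SDS poorly. His-tagged E. coli GcvH, at about 16 kDa, runs distinctly faster on a 12% SDS gel after modification. This acceptor, however, is large, nearly neutral and migrates where its mass predicts. Ordinary mass reasoning therefore applies. The added 126 Da is about 0.1% of the total, far below what the gel resolves.

Measure the modification by mass spectrometry as usual.

1. Digest the reaction and the no-enzyme control with a protease that gives a suitably sized peptide around the acceptor lysine. Remember that acylation blocks trypsin cleavage at that residue.
2. Analyze both digests by LC-MS/MS, allowing for an addition of 126.10 Da on lysine.
3. Confirm that the modified peptide appears in the reaction and that its fragments place the group at the intended site.

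Change the enzyme or reaction conditions only if this analysis indicates poor modification.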